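Why should purified cellulose yield too little glucose? Analysts swell it in strong acid before breaking it into sugars, but the customary hour leaves some coarse grades partly undissolved, probably because acid enters them slowly. Milling and four hours' swelling improve recovery. A standard time, in general, suits only material as accessible as that on which it was established.

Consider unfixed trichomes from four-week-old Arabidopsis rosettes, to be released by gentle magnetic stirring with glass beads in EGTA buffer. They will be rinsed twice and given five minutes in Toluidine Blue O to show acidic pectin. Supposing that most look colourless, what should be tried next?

The timing comes from cut sections, yet these specimens are whole, and slow entry can imitate absence. The dye stands for the acid, and the uninjured trichome for the coarse grain. Blaming EGTA for extracting the pectin would therefore be premature.

Borrow the longer wait from the cellulose method, but omit the milling, since whole cells are to be scored. Five minutes suffices for vortexed trichomes. Stirred ones, probably being more intact, need about an hour to turn pink-purple. Combine 20 µL each of suspension and 0.02% dye, and incubate for 60 minutes in darkness at room temperature. Stain vortexed trichomes alongside to confirm that the dye works.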